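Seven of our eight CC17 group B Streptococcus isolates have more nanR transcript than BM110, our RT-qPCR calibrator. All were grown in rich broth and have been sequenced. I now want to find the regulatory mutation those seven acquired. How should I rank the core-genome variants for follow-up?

About nine in ten CC17 isolates carry SagCOH1II, a restriction-modification system that blocks transformation and raises nanR transcription through methylation. BM110 lacks it, so it transforms easily and expresses nanR like a deletion mutant. Your seven are probably ordinary, and ranking core variants would miss the cause.

Search all eight assemblies for the intact system, then confirm that carrier DNA resists an enzyme blocked by its methylation. Recalibrate against a carrier and group expression by carriage, expecting the eighth isolate to be a noncarrier. Pursue mutations only for differences left unexplained.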